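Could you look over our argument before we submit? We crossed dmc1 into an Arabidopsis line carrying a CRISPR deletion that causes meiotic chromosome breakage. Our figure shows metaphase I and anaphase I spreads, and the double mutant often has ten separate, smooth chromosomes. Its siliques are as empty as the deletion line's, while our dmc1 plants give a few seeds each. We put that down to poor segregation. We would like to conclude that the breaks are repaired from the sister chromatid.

Your double mutant sets less seed than dmc1. Random segregation affects both, so it does not explain the shortfall, and persistent breaks could. Every cell in your figure still has joined sisters, which probably lets cohesion disguise broken chromatids as smooth chromosomes.

Before submitting, examine anaphase II and early telophase II in the double mutant, each parent and wild type. Aim for 50 or more cells apiece from several plants, leaving metaphase II out of that total. Note the number of fragments and bridges, disregarding whole chromosomes that merely went to the wrong pole. Work out each plant's fragmented proportion at each stage, and ask whether it climbs between divisions more than in dmc1. Put proper seed counts alongside.

If almost every late cell contains fragments, write that dmc1 softens the first-division phenotype without restoring repair. If late cells match dmc1, confirm that breaks form and investigate the seed deficit. Removing RAD51 or XRCC3 would test whether the improvement needs recombination, though spreads alone will not identify the repair template.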